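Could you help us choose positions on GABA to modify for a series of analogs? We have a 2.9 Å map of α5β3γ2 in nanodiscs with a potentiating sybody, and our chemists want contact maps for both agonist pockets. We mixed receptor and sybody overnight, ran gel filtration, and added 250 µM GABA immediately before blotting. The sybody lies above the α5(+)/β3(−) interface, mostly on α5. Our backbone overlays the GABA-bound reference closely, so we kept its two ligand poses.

Before the chemists use those poses, we need to establish that both are in your data. Your sybody was bound long before GABA appeared. By favoring the activated conformation, it may have closed loop C on the far side of the β3 subunit beside it, leaving GABA unable to enter. The overlay would look just as good, and one contact map would describe a ligand you had only copied there.

I suggest this plan.

First, start a new preparation in which GABA is preincubated with the receptor before the sybody goes in and remains present throughout. Match the other conditions and log the times. This matters most, because it is your best route to two occupied pockets for design.

Second, inventory the existing footprint, including any slight contact with the β3 N-terminal helix. The pocket capped by that subunit is the one at risk, and the other is your internal control.

Third, delete both ligands and refine without symmetry. Display the control pocket so that its GABA is strong, then view the suspect pocket at the identical contour. Verify that nearby side chains are similarly well defined.

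Fourth, quantify subunit tilt and lid closure against agonist-bound and antagonist-bound references, for which a silent binder is useful. Report these independently of occupancy.

Fifth, compare the preparations. Density that appears only when GABA leads supports kinetic exclusion. If neither has it, look into competition, negative cooperativity or local map quality.

Finally, measure sybody binding with and without GABA, along with current washout. Favorable coupling alone will not show that the frozen sites were filled.

This explanation rests on sparse evidence, and an apparently vacant site may hold a little ligand. Rapid sybody dissociation would also argue against it. For now, send the chemists contacts only from pockets with convincing GABA density.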